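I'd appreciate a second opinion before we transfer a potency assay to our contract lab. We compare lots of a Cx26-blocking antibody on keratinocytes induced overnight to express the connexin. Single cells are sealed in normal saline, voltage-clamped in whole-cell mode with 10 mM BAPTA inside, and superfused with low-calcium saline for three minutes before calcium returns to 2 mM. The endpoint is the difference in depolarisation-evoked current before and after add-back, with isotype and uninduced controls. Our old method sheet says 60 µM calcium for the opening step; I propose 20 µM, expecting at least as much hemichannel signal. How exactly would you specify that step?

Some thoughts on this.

The assay reads antibody potency through the current that calcium add-back suppresses, so the issue is whether that current remains a good measure of Cx26 at 20 µM. Extracellular calcium inhibits Cx26 hemichannels with half-maximal effect in roughly the hundreds of micromolar range. Both concentrations lie towards the open end of that curve, so 20 µM should give equal or modestly greater current.

Lower calcium can also weaken seals and unmask other cation conductances, and either could reverse on add-back and imitate hemichannel current. However, the seals are formed in normal saline, the exposure is brief, and 20 µM is still well above chelated, calcium-free conditions. Uninduced cells would reveal such background, while the isotype control covers nonspecific antibody effects. Using single cells excludes junctional current, and internal BAPTA limits calcium-activated currents when 2 mM returns.

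That leaves whether another laboratory would make the same solution. Nominally calcium-free saline commonly contains a few micromolar calcium, which matters proportionally more at 20 µM, but should change the signal little near the plateau. Adding EGTA would make free calcium sensitive to pH and weighing errors without a useful gain. Magnesium also inhibits hemichannels, so its concentration should stay as in the existing method.

The change is very likely sound, and the step can read as follows. "Superfuse for three minutes with the established low-calcium saline, prepared without calcium or chelator and supplemented to 20 µM added CaCl2, using 200 µL of 100 mM stock per litre. Keep magnesium, pH, osmolality, temperature, flow and antibody exposure as in the existing method. Record the standard depolarisation protocol at the end of the three minutes, restore 2 mM calcium, and repeat the protocol once the current has stabilised. Report the low-calcium current minus the add-back current."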